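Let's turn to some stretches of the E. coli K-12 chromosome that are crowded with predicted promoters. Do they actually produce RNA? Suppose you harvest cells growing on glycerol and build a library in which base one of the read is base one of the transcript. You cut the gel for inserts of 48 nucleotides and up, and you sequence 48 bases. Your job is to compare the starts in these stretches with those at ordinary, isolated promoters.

Find and trim the 3′ adapter before you count anything. Whatever you cut from that gel, about half your reads may contain it, and whole-read alignment throws most of those away. If a read still won't map, shorten its tail base by base until it matches exactly, stopping around fifteen. Then compare your regions at each insert length, calling an insert short only if you saw adapter. Why separate them? A crowded stretch may give mostly short products. Lose those and it looks silent, but pool them and it looks productive.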